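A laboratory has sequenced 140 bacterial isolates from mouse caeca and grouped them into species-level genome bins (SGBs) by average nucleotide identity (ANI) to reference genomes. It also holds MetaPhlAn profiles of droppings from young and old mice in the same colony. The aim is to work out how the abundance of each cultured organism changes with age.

Cells yield reads, reads match marker genes, and those markers determine the reported SGB. ANI instead measures similarity across the genome. The two labels can therefore differ for an entire bin, even within one database release.

It follows that finding an isolate's row requires sending its sequence along the route the samples took. Simulate reads separately from all 140 genomes, and profile them with the version, database and settings used for the droppings. Before joining, adopt MetaPhlAn's label wherever a bin consistently disagrees, and for genomes that failed the ANI cutoff.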